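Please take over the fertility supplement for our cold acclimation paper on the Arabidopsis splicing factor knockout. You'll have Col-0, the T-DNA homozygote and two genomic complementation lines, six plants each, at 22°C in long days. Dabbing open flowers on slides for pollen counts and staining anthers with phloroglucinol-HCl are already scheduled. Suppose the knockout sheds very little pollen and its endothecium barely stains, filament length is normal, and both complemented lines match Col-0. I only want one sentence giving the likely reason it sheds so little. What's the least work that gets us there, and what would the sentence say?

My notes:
The tempting explanation is that the anthers don't open. Lignified thickenings in the endothecium let the drying wall bend back and release pollen, and phloroglucinol reports that lignin, so weak staining fits well. Two complemented lines matching Col-0 tie the phenotype to the gene, and six plants each is enough for a large effect. Normal filaments argue against a general failure of late stamen maturation, such as severe jasmonate deficiency. Cold injury isn't relevant to plants grown at 22°C.

Could the pale stain just mean young anthers? Thickening is laid down before the flower opens, so taking anthers from the same open flowers used for dabbing makes that unlikely, even if the knockout flowers later than Col-0.

What the dab can't tell me is whether there was much pollen to release. A full anther that stays shut and a nearly empty one both leave a bare slide. A splicing factor could affect several anther layers, and an earlier developmental fault could spoil both pollen production and endothecial thickening. Complementation would rescue either. So the scheduled readouts, recorded only as counts and colour, leave a real risk of naming the wrong cause.

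Separating those possibilities costs almost nothing, because the anthers will already be under the microscope. Grains should be visible through the wall, or after gentle pressure on the coverslip. I can note whether the locules are still closed and packed with plump pollen. Sections, electron microscopy and crosses would be excessive for one supplementary sentence.

I'll keep the scheduled work and add only that observation on the stained slides. I think retention is the likelier outcome, and if I see it, I'll write: "The knockout's reduced pollen shedding most likely reflects impaired anther dehiscence caused by deficient lignification of the endothecium, as abundant pollen remained inside unopened anthers." If the grains are scarce or collapsed, the sentence will instead name defective pollen development, accompanied by reduced endothecial lignification.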